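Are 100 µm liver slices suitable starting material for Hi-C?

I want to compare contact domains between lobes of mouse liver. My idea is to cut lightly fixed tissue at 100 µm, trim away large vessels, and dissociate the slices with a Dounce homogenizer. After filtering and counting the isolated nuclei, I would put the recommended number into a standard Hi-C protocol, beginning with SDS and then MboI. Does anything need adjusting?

Your slices are fine. The thickness limit of about 10 µm applies when fixed liver goes through restriction digestion as intact floating sections, and thicker ones then digest poorly. You will have a counted suspension of nuclei before any SDS is added. By that stage, the original thickness can affect neither how reagents reach the nuclei nor how much enzyme each receives. Cut at 100 µm and follow the standard protocol, including its usual gel check of the MboI digest.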